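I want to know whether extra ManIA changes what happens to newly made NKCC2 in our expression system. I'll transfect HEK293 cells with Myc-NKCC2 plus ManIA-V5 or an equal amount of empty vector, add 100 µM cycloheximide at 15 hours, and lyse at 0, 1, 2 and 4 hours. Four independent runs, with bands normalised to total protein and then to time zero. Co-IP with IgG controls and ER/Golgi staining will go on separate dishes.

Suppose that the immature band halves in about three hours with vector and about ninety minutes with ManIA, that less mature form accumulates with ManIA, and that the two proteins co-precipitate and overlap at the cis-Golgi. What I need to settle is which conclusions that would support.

Let's follow the NKCC2 present when cycloheximide stops synthesis. An immature molecule can stay as it is, acquire complex glycans and join the mature band, be degraded, or become insoluble and miss the gel. Halving in ninety minutes instead of three hours means that the combined exit rate has doubled, from about 0.23 to 0.46 per hour. Normalising to time zero removes simple differences in starting expression.

Could that just be faster maturation, given that ManIA trims mannose on the way to complex glycans? We would then expect more mature protein, and we see less. To rescue that explanation, the mature form would also have to disappear much faster, which would still mean increased loss. Trimming itself removes too little mass to hide a protein this large.

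Could the missing material be in the pellet or at the top of the gel? NKCC2 has twelve membrane spans and can aggregate, but ManIA would have to drive substantial extra aggregation during the chase itself. Degradation is likelier for a mannosidase, since trimming helps mark glycoproteins for disposal. Blotting the SDS-solubilised pellet would distinguish the two.

We might also wonder whether this is peculiar to HEK293 cells. Quality control does vary between hosts, but both arms share the host and our question concerns this expression system, so that only limits extrapolation to kidney.

We can therefore conclude that, in these cells, extra ManIA speeds the loss of immature NKCC2 and reduces the yield of mature protein, most likely by promoting degradation. The co-IP and staining support association, directly or in a complex, with the cis-Golgi as a plausible meeting place. They do not establish where or how NKCC2 is destroyed, whether mannosidase activity is required, or what endogenous ManIA does. Those claims would need proteasome and lysosome inhibitors, an inactive mutant and a knockdown, respectively.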